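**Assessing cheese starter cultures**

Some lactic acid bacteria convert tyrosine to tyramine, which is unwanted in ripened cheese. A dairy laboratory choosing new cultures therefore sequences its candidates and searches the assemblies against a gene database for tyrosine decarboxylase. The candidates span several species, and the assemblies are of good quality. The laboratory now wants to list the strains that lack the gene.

An empty search supports absence only if the search can detect that species' version of the gene. A database may hold a version too distant to pass the identity cutoff, which better assemblies cannot fix.

*Yersinia* illustrates the danger. At 80% identity and 60% coverage, ABRicate with VFDB can overlook *ail* in all *Y. enterocolitica* carriers, yet detect other virulence genes and the *ail* of *Y. pseudotuberculosis*. Divergence is the probable explanation but is unproven, and whether a decarboxylase search fails similarly must be checked.

Begin by identifying the source species of the database entry. Then, most importantly, run a known carrier of each candidate species with identical settings. A missed control makes that species' negatives uninformative. Next, annotate the assemblies with a tool such as Bakta and align candidate genes to a same-species reference, since related enzymes can share labels. Set cutoffs that distinguish known carriers from non-carriers.

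Record carriage as undetermined until these checks are complete. The final list should state the methods, database version, thresholds and control outcomes.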